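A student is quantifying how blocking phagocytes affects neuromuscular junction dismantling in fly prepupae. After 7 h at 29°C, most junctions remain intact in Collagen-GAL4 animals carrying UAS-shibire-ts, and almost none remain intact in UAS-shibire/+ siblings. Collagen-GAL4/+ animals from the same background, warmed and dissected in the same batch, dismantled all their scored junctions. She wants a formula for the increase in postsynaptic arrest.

Experimental arrest, E, is approximately the sibling baseline, U, plus any arrest added by the driver stock, d, plus the shibire effect, s. Hence E − U = d + s.

This difference misleads when a driver stalls dismantling unaided, as some repo-GAL4 stocks appear to do at half or more of junctions. Here the animals carrying just Collagen-GAL4 dismantled normally under identical conditions, so d is effectively zero and **s = E − U**.

She should report the ordinary sibling difference, with a confidence interval from resampling whole animals.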